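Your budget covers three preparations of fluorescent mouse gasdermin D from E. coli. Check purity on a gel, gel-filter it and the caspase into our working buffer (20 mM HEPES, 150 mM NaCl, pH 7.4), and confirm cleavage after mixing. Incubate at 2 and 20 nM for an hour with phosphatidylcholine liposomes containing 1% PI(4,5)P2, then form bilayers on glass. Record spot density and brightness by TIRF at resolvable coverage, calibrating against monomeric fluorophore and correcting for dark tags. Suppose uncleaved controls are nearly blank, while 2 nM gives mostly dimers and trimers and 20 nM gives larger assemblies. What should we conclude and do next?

It is tempting to read this as dimers and trimers being early intermediates that grow when concentration rises. The blank uncleaved controls make fluorescent aggregates or sticking of intact protein unlikely. Resolvable coverage limits chance overlap, and the calibration and dark-tag correction address undercounting. The buffer has no reductant for the caspase, but confirmed cleavage largely settles that worry.

The liposomes concern me more. They supply membrane, but they also divide the protein into separate small pools. Once inserted, a subunit can probably join only those on its own vesicle, and after the bilayer forms, contact with glass is likely to hinder further growth. A spot might therefore count everything one liposome captured.

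I don't have the lipid concentration or vesicle size, so I can only estimate. A 100 nm liposome holds about 80,000 lipids, making 100 µM lipid roughly 1 nM in vesicles. With efficient binding, 2 nM protein gives about two subunits per vesicle and 20 nM gives nearly twenty. That would reproduce the result without any special stability of dimers or trimers. PI(4,5)P2 might influence assembly as well as recruitment, but its fraction is constant, and several hundred molecules per outer leaflet should not cap growth at three.

For now I would conclude that cleavage drives membrane binding and clustering, while the sizes may be set by protein supply per vesicle. Using the same three preparations, I would repeat 20 nM with tenfold more liposomes and 2 nM with tenfold fewer, equalizing total lipid only at deposition. If the distributions swap, size follows protein per vesicle, and I would report it that way. If they stay with protein concentration, concentration-dependent assembly becomes the better reading.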